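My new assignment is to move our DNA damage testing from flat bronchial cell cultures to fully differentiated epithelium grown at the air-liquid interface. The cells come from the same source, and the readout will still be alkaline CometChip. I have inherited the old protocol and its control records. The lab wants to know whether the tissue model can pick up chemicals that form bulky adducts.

What can't I carry over? I still need repair inhibitors to accumulate breaks, but 1 mM hydroxyurea with 10 µM AraC lifts background in differentiated cultures, although monolayers cope. Slower division is no reason to add more. I'll titrate down at a fixed 100:1 ratio, bracketing 0.25 mM and 2.5 µM, given basally throughout the 24 hours. Each level gets its own vehicle control and apical benzo[a]pyrene, which should remain visible from roughly 0.57 µg/cm². This sensitivity is unexplained and little tested, so I'll repeat the pilot whenever donors or media change.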